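Skimming an NMR fit of cocoa butter, I would believe in crystals that aren't there. With one decay shape allowed per phase, it reports the α form where diffraction finds none. Probably the shape assigned to the other crystals is too rigid, and α collects the leftovers.

Cattle breeders face something similar when correlating DNA-based predictions with real traits. Declare the predictions perfectly heritable, and any noise has to be counted as genetic variation, which should shrink the correlation. In both cases, a mistaken constant distorts whatever is being estimated.

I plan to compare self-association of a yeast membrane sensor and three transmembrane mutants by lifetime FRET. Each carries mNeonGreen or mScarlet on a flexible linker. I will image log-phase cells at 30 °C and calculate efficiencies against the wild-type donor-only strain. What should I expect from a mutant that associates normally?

My constant is the unquenched lifetime, imposed like the decay shape or the heritability, and efficiency will collect the leftovers. That mutant should match wild type only if their baselines match. A longer baseline would make it look weakened, and a shorter one strengthened.

In a GFP-tagged receptor, a distant substitution can shift the donor-only lifetime as much as FRET does, despite normal trafficking and signalling. Nobody knows why, so for my yeast this is a suspicion to test. I'll image donor-only and donor-plus-acceptor strains of all four variants every session, then calculate E = 1 − τDA/τD from each variant's own pair of amplitude-weighted lifetimes.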